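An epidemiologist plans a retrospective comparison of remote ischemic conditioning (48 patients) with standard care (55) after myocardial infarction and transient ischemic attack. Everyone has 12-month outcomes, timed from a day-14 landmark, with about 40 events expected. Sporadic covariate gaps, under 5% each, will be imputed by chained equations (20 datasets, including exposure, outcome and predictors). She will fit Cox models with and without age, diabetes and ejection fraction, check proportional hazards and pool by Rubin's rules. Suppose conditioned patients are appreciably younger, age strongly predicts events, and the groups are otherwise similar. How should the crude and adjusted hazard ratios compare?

The crude hazard ratio should be lower than the adjusted one, making conditioning look more protective. Conditioned patients are younger and would have fewer events even if treatment did nothing. The crude model credits that advantage to conditioning, whereas the adjusted model compares patients of similar age. Diabetes and ejection fraction should contribute less to the shift because they are balanced.

Could imputation create or exaggerate an effect in the adjusted model? It would need to supply a substantial share of the information, or to be badly wrong in a way that differs between groups. Here, treatment and outcomes are fully observed, and more than 95% of each covariate is measured. That leaves at most about five values to fill per variable. Including exposure and outcome in the imputation preserves their associations with the covariates, and Rubin's rules carry the added uncertainty into the confidence interval. Any distortion should be small beside both the age confounding and the sampling error.

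The expected ordering therefore holds. Adjustment should move an apparently protective hazard ratio upwards, towards 1, and could remove the apparent benefit if age explains all of it. For illustration only, a crude 0.55 might become 0.75. With about 40 events, the 95% interval will run from roughly half to double the estimate. She should report both ratios, treat the adjusted one as primary, and attribute the gap mainly to confounding by age.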